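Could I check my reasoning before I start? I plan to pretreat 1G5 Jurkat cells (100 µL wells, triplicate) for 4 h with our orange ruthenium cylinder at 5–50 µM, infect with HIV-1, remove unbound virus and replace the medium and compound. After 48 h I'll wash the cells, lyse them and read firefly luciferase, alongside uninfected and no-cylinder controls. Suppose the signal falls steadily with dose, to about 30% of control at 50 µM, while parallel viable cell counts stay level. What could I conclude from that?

The obvious reading is that the cylinder inhibits HIV-1 infection, since 1G5 cells make luciferase when Tat activates their LTR, and level counts argue against simple cell loss.

The colour makes me pause, though. Could an orange compound just be dimming the light? It would need an absorbance of roughly 0.5 in the lysate to remove 70% of the signal. But orange complexes absorb mostly blue light, firefly emission peaks near 560 nm, and you're washing before lysis. Roughly 100,000 cells occupy about 0.1 µL, so even tenfold accumulation would leave only around 0.5 µM in a 100 µL reaction. That is far too little to absorb appreciably, and direct enzyme inhibition would need unusual potency at that dilution.

So the straightforward reading holds. The cylinder reduces HIV-driven reporter expression dose-dependently, by about 70% at 50 µM, without reducing viable cell numbers. Because it is present throughout, you can't yet say whether it acts on entry, Tat-driven expression or a step between, but you would have good evidence of antiviral activity in this assay.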